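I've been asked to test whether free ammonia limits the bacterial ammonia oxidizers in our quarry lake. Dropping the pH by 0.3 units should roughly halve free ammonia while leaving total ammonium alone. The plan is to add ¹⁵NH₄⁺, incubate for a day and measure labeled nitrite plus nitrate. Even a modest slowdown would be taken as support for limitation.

A modest slowdown needs checking first. In one lake at least, similar acidification lowers rates based on ammonium's starting label fraction by 10–15%, while ¹⁵NO₂⁻ isotope dilution shows no decline. My calculation would assume that fraction holds steady, although newly released ammonium can lower it.

I'll measure ammonium concentration and ¹⁵N fraction at both ends of each treatment's incubation, then try dividing labeled product formed per day by the mean fraction. If the gap closes, I won't cite it for limitation. If it persists, I'll repeat with new quarry water.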